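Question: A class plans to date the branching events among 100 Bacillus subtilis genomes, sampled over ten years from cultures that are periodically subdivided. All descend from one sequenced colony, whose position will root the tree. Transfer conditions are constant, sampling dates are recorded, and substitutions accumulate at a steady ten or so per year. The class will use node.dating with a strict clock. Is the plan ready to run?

Model answer: The plan holds part of the model fixed, which matters if that part is wrong, because the free estimates then shift to cover for it. A biochemist who fits absorbance with a reference spectrum that binding has altered miscounts radicals in this way. In tree dating, a root guessed by root-to-tip regression can force unsuitable durations onto branches, and an unknown root is better estimated jointly with the dates.

This root, however, is known from the cultures' history, so it has no error to pass on. Given the true root and a steady clock, node.dating passes diagnostics about as often as methods that search for the root. The plan is ready. Root at the founding colony, supply the sampling dates and run node.dating.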